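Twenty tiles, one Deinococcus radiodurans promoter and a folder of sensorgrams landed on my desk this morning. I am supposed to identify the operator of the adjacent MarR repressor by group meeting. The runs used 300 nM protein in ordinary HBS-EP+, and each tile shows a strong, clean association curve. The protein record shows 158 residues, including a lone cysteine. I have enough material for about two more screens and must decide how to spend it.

The usual move is to dilute, add salt or add competitor, but those leave disulfides intact and may erase weak operator binding. That lone cysteine could bridge dimers in this reductant-free buffer, making every tile register extra mass. I will spend my first screen on pre-reduced protein, with fresh 1 mM DTT in running and dilution buffers and everything else unchanged. Precedent is thin, so this rerun is my test. If just a few tiles survive, I will map the operator within them and make DTT my starting condition.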